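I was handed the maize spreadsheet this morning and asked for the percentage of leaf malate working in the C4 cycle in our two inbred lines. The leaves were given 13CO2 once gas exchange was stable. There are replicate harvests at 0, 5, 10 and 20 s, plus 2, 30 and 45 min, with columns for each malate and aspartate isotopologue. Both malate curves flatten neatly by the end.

Those flat tails only give me upper bounds, since malate outside photosynthesis can also label over minutes. I need the fast component. Aspartate can time it, being almost wholly active and made from the same oxaloacetate. For each inbred, I'll regress percent unlabelled malate on percent unlabelled aspartate, one point per sample, stopping at 20 s. Subtracting the intercept from 100 gives my active percentage, assuming similar turnover. Findings elsewhere vary and the plateau may be only slightly higher, so I'll set the two values side by side for each line.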